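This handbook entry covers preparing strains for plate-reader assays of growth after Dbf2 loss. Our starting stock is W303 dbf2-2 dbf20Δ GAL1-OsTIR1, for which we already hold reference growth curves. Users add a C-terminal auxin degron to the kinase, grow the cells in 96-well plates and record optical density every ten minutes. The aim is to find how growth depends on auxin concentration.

1. Put CDC14-TAB6-1 into the stock before tagging, and sequence it. Without it, the tag pushes the only, already weakened kinase below what survival requires, even uninduced. This dominant allele compensates by letting Cdc14 escape the nucleolus more easily.
2. Do not substitute a smaller tag for step 1. A single miniAID is lethal in this stock, as is the triple version.
3. Integrate 3×miniAID-kanMX and select on YPD with G418 at 25°C. Resequence dbf2-2, because recombination can remove its mutations.
4. Spot clones beside their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose, with or without 0.1–0.25 mM indoleacetic acid. Keep clones that fail only with both inducers, which shows that the bypass has left the switch working.
5. Collect new reference curves with the untagged bypass parent in matching media, because the old curves lack the altered Cdc14.
6. Check sample wells by microscopy and western blot. Optical density cannot distinguish division from swelling, and a flat curve does not prove that the protein is gone.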